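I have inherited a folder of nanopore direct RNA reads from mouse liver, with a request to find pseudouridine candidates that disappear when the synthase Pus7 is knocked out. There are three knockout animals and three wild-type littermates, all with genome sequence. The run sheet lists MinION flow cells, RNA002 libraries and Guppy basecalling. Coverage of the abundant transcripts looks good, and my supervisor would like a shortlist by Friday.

Most people would start by counting U-to-C miscalls. Is that safe here? It fails on RNA004, where even fully modified sites often read as U and background-corrected Dorado occupancy is the better score. But my run sheet says RNA002, which does produce the miscall, so I will count as usual. After masking variants, I will calculate C/(C + U) at well-covered uridines and shortlist those where it consistently drops in the knockouts. Labs report mixed performance, so I should check that known Pus7 targets behave this way and confirm my favourites chemically.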